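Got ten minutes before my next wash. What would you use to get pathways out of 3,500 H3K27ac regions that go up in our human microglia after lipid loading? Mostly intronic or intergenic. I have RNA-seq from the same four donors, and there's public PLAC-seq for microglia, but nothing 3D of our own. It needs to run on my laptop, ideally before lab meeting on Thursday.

I'd use rGREAT with GO Biological Process. It handles intronic and intergenic regions, allows for differences in gene territory, and runs in minutes on a laptop.

Give it your 3,500 regions, with all the H3K27ac regions you tested as background, because a whole-genome background will mostly tell you that these are microglia. Keep the default basal-plus-extension rule (5 kb upstream, 1 kb downstream, extending up to 1 Mb) and gene sets of about 15 to 500. Take terms below 5% FDR, rank by fold enrichment, and check that each rests on several genes, since one cluster of enhancers can carry a term.

Then run fgsea on the RNA-seq, ranked by the DESeq2 Wald statistic with donor in the design. Pathways that rise in both make your slide. PLIN2 and ABCA1 are useful positive controls for lipid loading.

The PLAC-seq can wait until after Thursday. It is better for naming the targets of particular enhancers, but may miss contacts induced by lipid. When you add it, check the genome build and overlap your regions with promoter-linked anchors. For pathway testing, give unlinked regions to the nearest gene, since dropping them loses real signal, and assign your background regions the same way.

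If installation gives you trouble, the GREAT website takes the same two BED files, provided the background includes your 3,500 regions exactly.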